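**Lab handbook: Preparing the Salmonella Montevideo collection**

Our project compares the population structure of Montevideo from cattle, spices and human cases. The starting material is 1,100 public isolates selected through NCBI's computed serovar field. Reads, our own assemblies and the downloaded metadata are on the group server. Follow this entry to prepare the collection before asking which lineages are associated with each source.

1. **Run SeqSero2 yourself on every isolate.** NCBI's result may not reproduce, although the program is the same. Plan for roughly one conflict in twenty, possibly concentrated in one serovar that could pass for a Montevideo lineage. That rate is poorly established and its cause unknown, so measure ours.

2. **Run bettercallsal on reads and SISTR on assemblies.** Give the stored call and SISTR's antigen, cgMLST and overall calls their own columns, because merging them conceals disagreement.

3. **Divide matching calls by isolates compared for every pair of sources.** Tabulate conflicts by alternative serovar and differing antigen to reveal systematic shifts. Tally incomplete formulas separately, as they may reflect missing data.

4. **Set aside isolates with multiple bettercallsal serovars and SISTR quality warnings.** These are probably mixtures, from which SeqSero2 can piece together a third serovar.

5. **Add references for every alternative serovar.** Prefer laboratory-confirmed ones, whose names do not depend on software.

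6. **Make a tree of each disputed locus.** Use fliC or fljB for H antigens and rfb for O antigens, including references and undisputed Montevideo. This examines the difference directly, whereas seven-gene MLST can miss it.

7. **Cluster the cgMLST allele profiles and, separately, pangenome gene content.** These show whether the group stands apart. The cgMLST label only names the nearest reference, so it can read Montevideo for a relative with different flagellin.

8. **Relabel or exclude a group when local calls, antigen tree and clustering all oppose the stored name.** Together they outweigh a dissenting cgMLST label.

9. **Record a group as unresolved if only genome similarity favours renaming.** The serovar could be polyphyletic, or a reference mislabelled.

10. **Compare sources with and without unresolved groups.** Check representatives with antisera where available. Describe tool agreement as concordance, since bettercallsal inherits NCBI labels, and state that our search misses Montevideo filed under other names.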